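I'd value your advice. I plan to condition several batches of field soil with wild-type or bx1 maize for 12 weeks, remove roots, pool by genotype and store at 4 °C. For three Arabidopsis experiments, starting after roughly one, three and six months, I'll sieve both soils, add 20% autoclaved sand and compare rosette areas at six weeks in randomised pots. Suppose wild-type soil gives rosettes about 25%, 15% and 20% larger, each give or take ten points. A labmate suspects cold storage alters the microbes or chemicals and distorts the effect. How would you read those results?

Consider what a microbe in that soil goes through. When the roots are removed, its supply of exudates stops, and over the next hours it cools and its metabolism slows. For months it mostly sits on soil particles, dormant or barely growing, while cold-tolerant neighbours gain a little ground. Then it is sieved, warmed and watered, and within days it meets an Arabidopsis root. It has six weeks to multiply and act, so it only needs to have survived storage in sufficient numbers. The benzoxazinoids fare differently, since the parent compounds break down quickly, while some products persist for months.

Your labmate is therefore right that the soil will change. To mislead you, though, storage would have to erase the difference between the soils or create a new one, despite their identical handling. Progressive loss should shrink the advantage, and a slowly developing artefact should enlarge it. Your 25%, 15% and 20% show neither trend. The largest gap is ten points, against an uncertainty of roughly fourteen on a difference between runs, so a modest drift could be hidden but a collapse is not supported.

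You cannot see changes during the first month, when short-lived compounds would disappear. Fresh soil might therefore give a somewhat different effect size. It is much less likely that refrigeration alone created a consistent advantage for one soil and then held it steady for five months.

I would read these results as a wild-type advantage of roughly 20% that persists through six months at 4 °C, with no evidence that storage duration distorts it. Keep using the stored soil, always comparing soils of the same age, and describe the runs as three tests of the same pair of pools. They do not show that the community is unchanged or whether microbes or chemicals are responsible. You only need a fresh-soil comparison if you want to claim the effect size immediately after maize harvest.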